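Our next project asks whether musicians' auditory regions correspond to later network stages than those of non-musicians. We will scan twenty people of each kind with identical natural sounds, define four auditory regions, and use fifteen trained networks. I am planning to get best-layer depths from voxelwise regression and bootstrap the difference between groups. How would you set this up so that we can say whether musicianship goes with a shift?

Estimate the group difference under both regression and representational similarity analysis (RSA), and require it to hold under each. In time-averaged auditory fMRI, group-level layer assignments are highly reproducible within either metric but only weakly related between them. Your bootstrap would capture variation among listeners and miss that dependence entirely.

For every person, use cross-validated ridge regression to find each voxel's best layer, and take the regional median. Then choose the layer whose pairwise sound dissimilarities best rank-correlate with the region's. Express both as depths from 0 to 1.

Estimate reliability from participant halves within each group, since musicians and non-musicians may really differ. Correlate the halves' mean depths over the 60 network-region pairs for each metric, then correlate depths between metrics. Agreement well below both reliabilities signals method dependence.

Finally, test the group contrast separately under each metric, using the same networks. The comparison cannot tell you which metric to believe if they conflict. Report a one-metric shift as specific to that metric, and conclude that musicians match later stages only where both show it.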